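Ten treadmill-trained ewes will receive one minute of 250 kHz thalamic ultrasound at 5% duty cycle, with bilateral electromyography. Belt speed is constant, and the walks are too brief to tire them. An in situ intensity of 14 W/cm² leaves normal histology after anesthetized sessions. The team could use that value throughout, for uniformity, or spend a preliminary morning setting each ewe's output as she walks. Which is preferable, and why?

Model answer: Fatigue might be expected to imitate suppression, but these walks are too short for that. The real issue is that the uniform value was qualified by examining tissue, in subjects whose behavior had been switched off. A limit obtained that way can exceed what a conscious subject accepts, because a stimulus need not injure in order to disturb. Holding it constant then standardizes the equipment while leaving the animals in very different states.

Most awake sheep respond to 14 W/cm² with head shaking or sudden movement, even at this low duty cycle and after training. The cause has not been identified, though sensation in the scalp is a possibility. Thalamic suppression lowers muscle amplitude by only about 2–4%, so disrupted walking could conceal it, and the team might dismiss a target that works.

The preliminary morning is therefore the better choice. Each ewe should receive about ten seconds of sonication, with the intensity lowered and retested until her behavior is unaffected. The team should plan on about a third of the original value, roughly 5 W/cm² in situ, and occasionally a tenth. These are estimates from limited evidence, and suppression remains detectable at tolerated doses.

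Because different doses cannot be assumed equivalent, each final intensity should be recorded and reused in that ewe's off-target control. Sessions should be randomized, with success judged by a contralateral decrease that recovers within about two minutes and is missing from controls.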